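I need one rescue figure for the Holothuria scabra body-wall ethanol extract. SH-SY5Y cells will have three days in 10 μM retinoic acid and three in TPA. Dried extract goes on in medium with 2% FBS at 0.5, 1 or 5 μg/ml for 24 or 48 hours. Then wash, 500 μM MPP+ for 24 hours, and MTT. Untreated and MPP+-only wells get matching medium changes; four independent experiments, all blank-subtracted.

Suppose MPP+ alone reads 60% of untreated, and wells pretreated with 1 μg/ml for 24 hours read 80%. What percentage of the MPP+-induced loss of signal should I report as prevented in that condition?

MPP+ alone takes the signal from 100% to 60%, a loss of 40 percentage points. With pretreatment the loss is 20 points, so 20 of the 40 have been prevented.

Could the extract be killing some cells and masking protection? Sea cucumber extracts contain membrane-active saponins, but these make up only part of a crude extract, and 1 μg/ml for 24 hours is a mild exposure, washed off before MPP+. Substantial killing is hard to square with these wells reading 20 points above MPP+ alone. Any slight toxicity would lower the reading, so it could not create the rescue, and it is already included in the net benefit being reported. The matching medium changes account for cells lost during washing.

I'll calculate the value within each of the four experiments and give the mean and spread. For these readings, (80 − 60) / (100 − 60) × 100 = 50%. Pretreatment with 1 μg/ml extract for 24 hours prevented 50% of the MPP+-induced loss of MTT signal.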